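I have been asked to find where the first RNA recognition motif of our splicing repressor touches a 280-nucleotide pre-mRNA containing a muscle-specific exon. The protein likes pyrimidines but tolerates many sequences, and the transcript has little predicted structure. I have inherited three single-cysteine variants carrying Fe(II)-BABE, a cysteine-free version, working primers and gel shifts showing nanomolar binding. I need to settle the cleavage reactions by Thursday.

My instinct is to keep everything pure, since crude material scavenges radicals. But this protein will cut at weak sites all over naked RNA. Dilute nuclear extract may give a clearer map, probably because its proteins cover those sites. Support for that is only qualitative, from one system, so I will run both ways and keep whichever gives the highest reproducible ratios.

I will heat and snap cool the RNA, then use 0.1 µM in HEPES/KCl/magnesium buffer with 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate. The gel shifts could mislead me about dose in extract, so I will try 0.9 and 1.2 µM conjugate, roughly tenfold over RNA.

After 30–45 minutes at 30°C, I will chill the tubes and cleave for 10 minutes on ice with 5 mM fresh ascorbic acid and 0.025% peroxide. Following quenching and primer extension, I will normalize to invariant bands and divide by matching mock-conjugated, cysteine-free lanes. Ratios of at least 2 count as strong. I also need the variants to remain repressors and a binding-surface mutation to erase the cuts.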